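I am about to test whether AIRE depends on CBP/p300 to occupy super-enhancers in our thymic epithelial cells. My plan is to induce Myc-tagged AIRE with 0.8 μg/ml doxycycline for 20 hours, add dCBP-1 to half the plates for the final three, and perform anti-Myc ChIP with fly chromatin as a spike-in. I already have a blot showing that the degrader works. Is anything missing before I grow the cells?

Add a pilot that measures AIRE itself. Removing CBP/p300 for just hours can increase expression from an inducible construct, and more molecules binding less well can give an unchanged ChIP signal. Fly chromatin only controls for sample handling.

Using your planned timing, keep vehicle plates at 0.8 μg/ml doxycycline and try 0.2, 0.4, 0.6, 0.8 and 1.0 μg/ml with degrader. Quantify nuclear Myc-AIRE by immunoblot and pick whichever dose reproduces the vehicle level. Use that pair of doses for ChIP, saving some cells to reconfirm the match and the depletion.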